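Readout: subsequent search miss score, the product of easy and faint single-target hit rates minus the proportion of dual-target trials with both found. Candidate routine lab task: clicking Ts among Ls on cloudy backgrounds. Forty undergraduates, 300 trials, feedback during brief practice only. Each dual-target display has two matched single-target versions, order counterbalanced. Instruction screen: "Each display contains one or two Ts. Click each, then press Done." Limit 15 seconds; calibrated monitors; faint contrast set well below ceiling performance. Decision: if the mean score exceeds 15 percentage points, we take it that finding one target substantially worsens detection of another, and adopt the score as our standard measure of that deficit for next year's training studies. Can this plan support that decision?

The product of the single-target hit rates predicts how often both targets would be found if each were detected independently, under the same search conditions as when alone. The question is whether anything besides impaired detection could produce a 15-point shortfall.

Matching and counterbalancing deal with display difficulty and practice, and the faint contrast avoids a ceiling. Fluctuating alertness would make the two detections succeed or fail together, lowering the score, so it would not create a false deficit.

The instruction, however, guarantees at least one T. On a faint-only trial, a participant who has found nothing knows that a target remains, and has reason to search on and finally click the most T-like item. On a dual-target trial, the easy T is usually found first and fulfils the guarantee. The same faint T is now optional, so stopping or rejecting a doubtful candidate becomes reasonable. The baseline thus measures forced-choice localization, whereas the dual trial requires deciding whether another target is there at all.

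For illustration, let easy detection be 0.95 and faint detection be 0.50 without a guarantee, regardless of whether another target has been found. Both are then found on 0.475 of dual trials. If persistence and informed guessing lift faint-only hits to 0.70, the score is 0.95 × 0.70 − 0.475 = 0.19. The threshold is passed through an advantage that the instruction gave the baseline. The actual inflation is unknown, but more participants would not remove it, and training could change the score simply by changing how people use the guarantee.

The plan therefore cannot support the decision as written. It should include a substantial share of target-absent displays, in practice as well as testing, with the instruction "zero, one or two Ts", and the 15-point criterion should be applied to that version.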